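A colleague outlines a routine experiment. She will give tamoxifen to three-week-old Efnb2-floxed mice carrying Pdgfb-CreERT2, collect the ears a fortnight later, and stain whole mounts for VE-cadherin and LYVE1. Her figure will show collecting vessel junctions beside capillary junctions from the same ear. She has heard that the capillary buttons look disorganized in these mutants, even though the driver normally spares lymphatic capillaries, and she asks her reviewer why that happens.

The buttons do become disorganized, with no added challenge, and this is probably a consequence of collector damage. Impaired lymph flow out of the capillaries is one possible link. Alternatively, the capillaries might lose Efnb2 through undetected recombination. Deletion in blood vessels could also contribute, although their junctions and basal permeability remain normal.

Whichever explanation holds, your figure cannot present those capillaries as the healthy reference. The most important revision is to add tamoxifen-treated, Cre-positive control littermates and score equivalent capillaries with genotypes concealed. Find them by their blind ends as well as their staining, since mutant collectors acquire LYVE1.

Include R26-mTmG to narrow down the cause. Defects restricted to labeled cells would point to local deletion. Defects in unlabeled capillaries would favor an indirect effect, though they would neither reveal its source nor prove that Efnb2 is intact there.

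Go ahead once the reporter and littermates are included, and take the figure's normal capillaries from the control animals.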